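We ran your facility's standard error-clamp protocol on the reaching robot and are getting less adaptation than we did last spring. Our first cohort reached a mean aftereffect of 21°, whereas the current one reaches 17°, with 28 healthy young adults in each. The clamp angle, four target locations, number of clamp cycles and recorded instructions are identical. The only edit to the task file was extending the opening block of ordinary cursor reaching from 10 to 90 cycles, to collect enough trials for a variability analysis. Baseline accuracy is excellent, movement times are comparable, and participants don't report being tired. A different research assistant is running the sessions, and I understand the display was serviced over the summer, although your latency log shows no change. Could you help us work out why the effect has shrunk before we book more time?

The longer baseline is the likeliest cause. Extended reaching with accurate feedback can weaken later implicit adaptation, possibly because the reinforced normal mapping competes with the new one at those targets. The loss grows with practice and needs no fatigue, so 80 extra cycles could plausibly cost the few degrees you're missing.

1. Check the confidence interval on the difference first. With a standard deviation of 8°, a 4° gap is borderline and could be sampling noise.
2. Restore the 10 cycles and collect the variability data in a separate, later session. If they must come first, try distant targets or no feedback, and pilot that.
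3. To confirm the cause, randomise people to 10 or 90 cycles under the same assistant. At that spread, you'd need about 64 per group.

If the short baseline also stays low, check cursor alignment and hand occlusion after the service, and watch a session. Avoid pooling the two cohorts meanwhile, and match the amount of ordinary cursor reaching in any conditions you compare.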